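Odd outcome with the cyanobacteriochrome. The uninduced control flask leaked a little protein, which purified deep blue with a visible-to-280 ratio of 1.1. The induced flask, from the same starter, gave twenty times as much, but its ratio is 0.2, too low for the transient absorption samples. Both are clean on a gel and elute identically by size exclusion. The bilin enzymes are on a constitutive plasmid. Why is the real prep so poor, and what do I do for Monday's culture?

Your induced culture almost certainly made protein faster than it could make bilin, leaving roughly 80% apoprotein, which can look identical on a gel and by size exclusion. The leaky flask made little enough for the constitutive enzymes to keep up.

On Monday, slow expression and feed the pathway. Grow to an OD600 of about 0.6, add 0.5 mM ALA and 50 to 100 µM ferric ammonium citrate, and cool to 18 °C. Assuming it's IPTG, induce with just 10 to 25 µM, then shake overnight in dim light with good aeration and both antibiotics. Run a large supplemented, uninduced culture as insurance, and if you can, small ones at 5 and 50 µM. Choose by the purified ratio, measured in the same photostate, since pellet colour only reflects total pigment. If you need the actual fraction loaded, estimate it as holo/(apo + holo) from the peak intensities in denaturing intact-protein LC-MS.

You may also be able to rescue the existing prep, or top up Monday's, because many cyanobacteriochromes attach bilin in vitro. Give an aliquot a twofold excess of the appropriate bilin, presumably phycocyanobilin, with 1 mM TCEP for an hour or two in the dark, then desalt. If the ratio approaches 1.1, check that its spectra and photoconversion match the control's before using it for transient absorption, where loosely bound bilin could add spurious kinetics. Keep that control protein as your reference.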